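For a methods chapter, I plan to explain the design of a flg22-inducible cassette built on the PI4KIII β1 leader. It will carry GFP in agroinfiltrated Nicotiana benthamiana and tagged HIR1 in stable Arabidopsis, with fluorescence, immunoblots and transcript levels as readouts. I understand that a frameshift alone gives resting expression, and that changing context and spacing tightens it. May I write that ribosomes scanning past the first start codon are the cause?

You may call it the probable cause. The reason for that wording follows from how the signal arises.

Once the first start is out of frame, payload comes from initiation at the second. In a simple scanning model, let R be the flow of ribosomes, p the fraction captured at the first start, and q the fraction of the remainder that initiate at the second. Resting output is then proportional to R × (1 − p) × q.

A frameshift changes what the captured ribosomes make, but does nothing in this model to raise p. That fits the visible resting GFP in N. benthamiana. A stronger context should raise p, and wider spacing probably helps too. Yet the spacer could lower q instead, and your protein readouts report only the product of these terms.

The design rests on firmer ground than the model. A frameshifted construct still leaks with only a Kozak context, and faintly with only a 21-nucleotide spacer. Context, a 15-nucleotide spacer and frameshift together abolish visible resting GFP while allowing clear induction by 1 μM flg22. This leads to four steps.

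1. Preserve the leader's 576 nucleotides, since the terminal 86 are insufficient for switching.
2. Precede the first start directly with a strong context, for example one rich in adenine with a purine at −3.
3. Separate the starts by 3 + 15 + 1 = 19 nucleotides, comprising the native bases, five histidine codons and a thymine.
4. Open the payload at the second start, allowing no extra start in the junction and no earlier stop in the first start's frame.

Resting HIR1 remains detectable in infiltrated leaves, whereas stable Arabidopsis carries it with normal growth and seed weight and no lesions. Base your tightness claim on mock and elicited stable lines, showing a protein increase with no transcript increase. In the chapter, state the leak and its correction as facts, and write that the leak "most likely reflects scanning past the first start codon."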